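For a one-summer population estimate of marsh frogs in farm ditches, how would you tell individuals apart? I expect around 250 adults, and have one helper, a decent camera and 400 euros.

I would use photo identification and analyse the results as capture and recapture data. Adult marsh frogs usually have dorsal spots distinctive enough to last a summer, and 250 animals is a manageable catalogue. Spend the money on nets, head torches and ventilated tubs, and check permit requirements first.

Catch at night by torchlight. Rinse off mud and duckweed, and photograph each frog from directly above, briefly submerged in a plain tub of shallow, clean water with a ruler, while your helper gently draws its hind legs back by the ankles without fully straightening them. Water suppresses gloss and skin shadows that mislead matching software, and the pose exposes the leg markings consistently. Use indirect lamplight without flash. If that is impractical at night, use the same pose on a damp grey board and diffuse the flash to limit glare, starting at f/11, ISO 200 and 1/160 second. Include a capture number, record length, sex and ditch section, and release the frog where you caught it. Wear wet nitrile gloves and disinfect gear between farms.

Free software such as Wild-ID or HotSpotter will shortlist matches for you to confirm by eye. Success varies with species and lighting, so test it first by photographing 20 to 30 frogs twice, repositioning them between shots, and having your helper match them blind.

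Aim for five or six nights within two to three weeks, covering all ditches with equal effort, so you can reasonably treat the population as closed. Catching 50 to 60 frogs a night should give a useful estimate in MARK or Rcapture. Allow catchability to vary by night and sex, since calling males are easier to find.

If many frogs are too plain to match, a visible implant elastomer mark coded by night is the best fallback, given training, permission and a kit within budget. PIT tags are better for studies lasting years, but tags and a reader would probably use all your money or more.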